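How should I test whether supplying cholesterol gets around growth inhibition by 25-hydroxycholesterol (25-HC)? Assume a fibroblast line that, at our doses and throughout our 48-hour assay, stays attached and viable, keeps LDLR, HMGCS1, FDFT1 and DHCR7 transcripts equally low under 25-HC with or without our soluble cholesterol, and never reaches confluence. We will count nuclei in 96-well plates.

Oxysterol toxicity is the obvious concern, but your cells remain viable at these doses.

Supplying an end product demonstrates a bypass only if the pathway stays inhibited. Should the supplement release the inhibition, everything upstream may return too. In activated human T cells, for example, soluble cholesterol restores the SREBP-2 target transcripts that 25-HC represses, leaving a rescue ambiguous. The four genes you list are those targets, however, and they stay down with your cells, formulation and timing.

An ordinary add-back will therefore do. Plate vehicle, 25-HC, cholesterol alone and both together, match the solvents, and count at 48 hours. If growth returns with the combination, conclude that cholesterol probably bypasses the block.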